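Someone sizing a purified gene delivery vector would naturally assume that each particle detected is one vector. In plain buffer, however, lentiviral particles can cling together, probably by their sugar coats, and light scattering reports bodies several times too large. Whenever a method blurs companions into one object, their number shows up as size.

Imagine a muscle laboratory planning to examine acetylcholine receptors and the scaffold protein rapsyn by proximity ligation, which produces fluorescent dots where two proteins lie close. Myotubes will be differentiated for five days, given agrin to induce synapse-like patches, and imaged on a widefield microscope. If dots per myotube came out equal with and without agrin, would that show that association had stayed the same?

Here again the units end up side by side, where several can pass for one. Each pair's fluorescent product resembles a vector particle, and a dot may resemble a clump. Recruitment could thus go uncounted, and agrin be wrongly judged to have no effect on association.

That remains to be checked in muscle, but the calcium signalling proteins STIM1 and Orai1 give grounds for caution. Their dots can expand on stimulation without increasing in number. Merging is an unproven explanation, and some laboratories do see numbers climb.

Equal counts would therefore leave the question open. Vectors can be dispersed, but these patches must be measured intact. The team should first compare dot count, area and intensity in its own positive and negative controls, using identical amplification and thresholds, and designate the most reproducible as its primary readout.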